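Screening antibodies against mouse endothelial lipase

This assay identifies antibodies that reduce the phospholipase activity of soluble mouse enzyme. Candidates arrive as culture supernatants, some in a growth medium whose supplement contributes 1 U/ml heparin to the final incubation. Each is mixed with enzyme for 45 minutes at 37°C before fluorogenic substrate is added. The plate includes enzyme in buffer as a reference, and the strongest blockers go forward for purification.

1. Calculate the final heparin concentration in every well, including any from the enzyme harvest. Heparin at 1 U/ml can accelerate the decay of soluble human enzyme enough to roughly halve the signal relative to buffer over this incubation. An inactive antibody could then look like a hit.
2. Pair each candidate with antibody-free medium containing equal heparin, and warm both for the same time. This is the essential control, because neither the buffer reference nor a starting reading captures the extra decay.
3. Prepare plates cold and read at room temperature, so that activity loss is largely confined to the timed step.
4. Rank candidates by 1 − (candidate rate / paired control rate), using blank-corrected linear rates. This credits the antibody only with loss beyond its own baseline.
5. Follow mouse enzyme with and without heparin for an hour, sampling often at first, and compare the times to half activity. The human evidence is sparse and may not carry over to mouse.
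6. Add heparin to one buffer reference immediately before reading, to distinguish a direct effect on the assay from gradual inactivation.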